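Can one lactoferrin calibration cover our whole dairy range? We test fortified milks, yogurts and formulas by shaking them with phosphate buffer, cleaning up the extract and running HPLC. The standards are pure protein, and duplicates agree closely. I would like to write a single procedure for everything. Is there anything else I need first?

You need a recovery check for every product. Duplicates can agree while both lose protein during extraction or heparin cleanup, and pure standards will not correct that.

Spike each food across its expected range, extract twice with warm 0.2 M phosphate at pH 8, and run it beside unspiked material. Percentage recovery is 100 × (spiked result − unspiked result) / amount added. This buffer often reaches 90%, in which case keep it. Laboratories disagree widely on partially hydrolysed formula, though, for reasons that remain untested.

Where recovery falls short, make fresh phosphate with 2 M urea to loosen matrix interactions, 80 mM NaCl to reduce nonspecific binding, 4 mM EDTA to sequester metals, and 0.16% Tween 20. Adjust it to pH 6.0 last, as the benefit shrinks towards pH 8. Heparin still binds lactoferrin at this urea concentration. Try the additives together, because screening them singly can miss their combined effect. Below 100 mg/100 g, consider pooling two or three extractions.

Support for that mixture comes from just one laboratory, so verify binding with standards and recovery with new spikes.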